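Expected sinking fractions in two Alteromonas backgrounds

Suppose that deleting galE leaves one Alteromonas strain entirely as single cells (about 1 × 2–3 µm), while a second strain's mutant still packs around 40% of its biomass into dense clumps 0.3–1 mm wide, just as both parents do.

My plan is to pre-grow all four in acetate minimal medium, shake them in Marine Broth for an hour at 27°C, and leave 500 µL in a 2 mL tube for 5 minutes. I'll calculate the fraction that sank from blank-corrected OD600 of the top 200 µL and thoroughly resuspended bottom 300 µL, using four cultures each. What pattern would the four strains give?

If this assay misled me despite good blanks, where would it have happened? I might have missed aggregates too small to see or settle. But that would require much of the first mutant's biomass to be in microclusters, and it is stipulated to be entirely single cells. Those settle roughly tens of micrometres in five minutes, which is negligible in about a centimetre of liquid. Dense clumps of 0.3–1 mm fall at roughly a millimetre per second or faster, so the two populations separate cleanly.

The other hidden step is converting clumps into optical density, because intact clumps scatter less light per unit biomass than dispersed cells. Incomplete resuspension would lower the measured fraction. To erase the contrast, though, most of that 40% would have to stay optically invisible after thorough mixing, so I expect at most some underestimation.

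I also need to remember that the bottom 300 µL holds 60% of any uniform suspension. With B and T as the bottom and top readings, the fraction that actually sank is 300(B − T)/(300B + 200T).

I therefore expect three high values and one low one. Both parents and the second strain's mutant should give about 0.4, perhaps somewhat less, while the first strain's mutant should give about zero. Expressed simply as the share of biomass in the bottom portion, those values would be about 0.76 and 0.60. Deleting galE would abolish sinking in only the first background.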